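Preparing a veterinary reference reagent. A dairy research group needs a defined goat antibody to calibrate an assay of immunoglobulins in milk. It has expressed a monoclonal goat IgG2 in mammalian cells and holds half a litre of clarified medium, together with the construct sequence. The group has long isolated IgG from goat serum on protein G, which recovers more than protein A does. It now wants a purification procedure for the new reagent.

Experience with serum reflects a subclass mixture and may not transfer to one cloned antibody. Flying fox serum IgG, for example, prefers protein G, although recombinant black flying fox IgG1 also purifies on protein A. The group should therefore look up goat IgG2 specifically. Where subclass information is lacking, align the Fc with human IgG1 and examine each resin's contact residues at the CH2–CH3 junction. If either supports protein A, try it, since its elution is typically milder. Load below capacity, compare heavy chain in load, flow-through and eluate, and change to protein G if substantial intact antibody passes through.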